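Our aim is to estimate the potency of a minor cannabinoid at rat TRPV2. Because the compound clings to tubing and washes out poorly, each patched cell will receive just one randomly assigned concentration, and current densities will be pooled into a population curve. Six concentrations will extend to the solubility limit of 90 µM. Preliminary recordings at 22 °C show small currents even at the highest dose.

Every cell will first undergo one agonist-free heat ramp to about 60 °C, then remain at 42 °C for baseline and dosing. Priming boosts the response, but without continued warmth it may still be growing minutes later, biasing the pooled curve.

Only plateau currents, minus their own warm baselines and divided by capacitance, will enter the Hill fit. The EC50 will be reported as apparent under these conditions, provided the top doses level off. Since 42 °C is only a working value, pilot traces will verify that currents settle.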